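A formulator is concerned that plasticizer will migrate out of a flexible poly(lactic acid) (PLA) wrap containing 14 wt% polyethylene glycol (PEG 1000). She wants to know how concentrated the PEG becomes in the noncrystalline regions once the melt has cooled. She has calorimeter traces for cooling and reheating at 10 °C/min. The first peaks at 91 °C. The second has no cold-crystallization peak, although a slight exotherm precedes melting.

Crystals exclude PEG. If w is the actual PLA mass fraction and X its crystallinity, the average PEG fraction in the remaining material is

c = (1 − w)/(1 − wX).

To obtain X, consider what produces the signal. Each crystal form contributes its mass fraction multiplied by its own melting enthalpy. Per gram of PLA,

H(T) = XαΔhα(T) + Xα′Δhα′(T).

Here Δhα(T) = 45.7 + 0.74T − 0.0011T² and Δhα′(T) = Δhα(T) − 24.8, in J/g with T in °C. Measure H by converting each trace to specific heat, subtracting the blend's liquid baseline, integrating from the melt to T and dividing by w, corrected for any exuded PEG.

One equation cannot fix two unknowns, so each thermal step needs a form assignment. The 91 °C peak would suggest α′ in neat PLA, but this much PEG allows α to grow there. The pre-melting exotherm shows α′ converting, yet that α′ can accumulate during reheating without producing a peak.

For cooling, therefore, set Xα′ to zero, which leaves

Xα = H(T)/Δhα(T).

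Its maximum is the X required. Near 80 °C the two possible divisors are about 98 and 73 J/g, so choosing α′ inflates X by a third. With w = 0.86, a hypothetical X of 0.33 would become 0.44, raising c from about 20% to 23%.

For reheating, hold Xα fixed and rearrange:

Xα′(T) = [H(T) − XαΔhα(T)]/Δhα′(T).

Total crystallinity is the sum of both fractions until conversion, and H(T)/Δhα(T) afterward. These gains occur during the scan and do not belong in c. Both runs must give equal H just above the glass transition.

Direct evidence for the α assignment is narrow, so confirm it by diffraction on a cooled specimen. State the enthalpy calibration too, because alternatives raise both X and c.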